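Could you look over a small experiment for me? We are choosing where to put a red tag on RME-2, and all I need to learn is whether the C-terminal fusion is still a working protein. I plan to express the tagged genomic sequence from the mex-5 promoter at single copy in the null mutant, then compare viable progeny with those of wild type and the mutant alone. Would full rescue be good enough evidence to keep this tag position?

Yes, it would. A construct like yours can give signal in the intestine as well as the germline, which matters when someone uses rescue to argue where a protein acts. You are asking only whether the fusion works, and rescue is good evidence of that whether or not some of it is also in the gut.

Keep the genomic construct. Single out L4 animals of all three genotypes, grow them under the same conditions, and count their viable progeny. If the transgene restores the brood, accept the fusion as functional and keep that tag position.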